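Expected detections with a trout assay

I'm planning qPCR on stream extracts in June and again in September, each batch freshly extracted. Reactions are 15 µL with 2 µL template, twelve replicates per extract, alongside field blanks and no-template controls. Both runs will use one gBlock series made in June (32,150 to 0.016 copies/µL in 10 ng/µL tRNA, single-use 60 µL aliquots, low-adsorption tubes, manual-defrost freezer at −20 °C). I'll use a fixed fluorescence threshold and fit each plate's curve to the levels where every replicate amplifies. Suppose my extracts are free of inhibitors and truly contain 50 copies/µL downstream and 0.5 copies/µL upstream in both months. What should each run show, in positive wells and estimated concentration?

I'll start with what reaches each well: 2 µL supplies an average of 100 copies downstream and one copy upstream. An empty downstream well is essentially impossible, whereas Poisson sampling leaves about 37% of upstream wells empty.

If September gave a wrong answer despite clean blanks and a straight standard curve, where would I look? I'd suspect the stored standards, because a uniform loss of DNA would preserve the slope while inflating every estimate. A twofold error would require losing half the template, delaying the standards by about one cycle. Here, though, carrier tRNA vastly outweighs the gBlock and occupies binding sites, the tubes are low-adsorption, and single-use aliquots in a manual-defrost freezer avoid repeated thawing. Short double-stranded DNA should keep well for three months like this, so I expect any loss to be smaller than ordinary run variation. Dropouts at the lowest standard wouldn't indicate decay either, since 0.016 copies/µL should give only about 3% positive wells even when fresh.

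The other step the controls can't see is the averaging. Upstream wells that amplify contain about 1.6 copies on average, so averaging only those would give roughly 0.8 copies/µL. Counting negatives as zero removes that bias. These wells also fall below the fitted range of the curve, so their individual values are rough extrapolations.

I therefore expect June and September to look alike. Downstream should give 12 of 12 positives and about 50 copies/µL. Upstream should give about 7 or 8 of 12, with 5 to 10 being ordinary, or slightly fewer if single copies sometimes fail to amplify. Its mean, including zeros, should be near 0.5 copies/µL, give or take roughly twofold, and is best reported as detected below the quantification limit. Blanks should stay negative, and a change from nine upstream positives to six would be no evidence of a decline.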